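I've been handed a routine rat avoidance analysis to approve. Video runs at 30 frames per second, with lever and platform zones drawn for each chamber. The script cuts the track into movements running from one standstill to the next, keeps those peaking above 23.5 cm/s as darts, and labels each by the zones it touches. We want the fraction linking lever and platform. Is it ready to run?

Selecting events by speed and then reading locations from them gives me pause. When a cutoff also sets an event's boundaries, slow departure and arrival get trimmed away, and a crossing can pass for activity at one end. That would lower our fraction, and I'd need about a second of extra track on each side to judge routes.

In this script, though, the boundaries are standstills. The 23.5 cm/s criterion only decides which complete movements to keep. A rat that sets off from the lever and halts on the platform has both places inside its bout, along with all its acceleration and braking. There is no trimmed portion to restore, so I'll approve the script and use its zone labels as written.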